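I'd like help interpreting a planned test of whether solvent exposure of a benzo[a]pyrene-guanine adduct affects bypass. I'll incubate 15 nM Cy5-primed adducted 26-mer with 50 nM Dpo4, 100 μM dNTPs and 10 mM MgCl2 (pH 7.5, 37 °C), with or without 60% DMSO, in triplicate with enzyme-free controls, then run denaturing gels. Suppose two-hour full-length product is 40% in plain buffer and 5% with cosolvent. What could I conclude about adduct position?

Full-length product requires an annealed primer, an active polymerase and passage through the lesion. DMSO could favour a solvent-exposed benzo[a]pyrene ring, but it also affects the first two requirements. At roughly 0.6 °C per percent, 60% DMSO would lower the duplex melting temperature by some 35 °C, probably leaving a short primer at 15 nM partly or largely melted at 37 °C. Dpo4 is robust, but this much cosolvent is also likely to impair its DNA binding and catalysis.

A general slowdown of about tenfold would explain the fall from 40% to 5%, assuming first-order conversion, and that is entirely plausible here. Enzyme-free controls cannot reveal it, and denaturing gels do not show whether the primer was annealed.

The result would therefore show that 60% DMSO suppresses full-length synthesis on this template, but would establish nothing about adduct position. General inhibition is the likeliest explanation. Run the identical unadducted template alongside it at about 0, 5, 10 and 20% DMSO, confirm annealing, and compare initial rates, since a two-hour endpoint could hide substantial slowing on undamaged DNA. A change in the adducted-to-unadducted rate ratio would indicate a lesion-specific effect. Attributing that to solvent exposure would still need independent evidence, such as adduct fluorescence quenching.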